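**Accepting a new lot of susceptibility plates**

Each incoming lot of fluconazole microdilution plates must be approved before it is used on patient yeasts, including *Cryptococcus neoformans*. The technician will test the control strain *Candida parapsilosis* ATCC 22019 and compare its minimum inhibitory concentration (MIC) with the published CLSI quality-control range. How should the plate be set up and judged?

Use standard incubation in air. Atmosphere matters when deciding whether to abandon a compound against *C. neoformans*, because 5% CO2 makes that yeast more susceptible in broth to triazoles and to the experimental compound MBX-7591. Such decisions call for plates in both air and CO2. Lot acceptance, however, compares a result with a range defined in air, so only an air result applies.

1. Subculture the control strain and use fresh colonies, because old cultures give uneven growth.
2. Prepare the standard inoculum in MOPS-buffered RPMI 1640 at pH 7, because cell density and medium affect the MIC.
3. Include drug-free and uninoculated wells to demonstrate growth and sterility.
4. Incubate in air at 35°C for the time stated with the range, so the conditions match.
5. Read the lowest concentration that reduces growth by about half, because this is the reference endpoint for fluconazole.
6. Hold the lot and investigate if the controls fail or the MIC is out of range. Otherwise, approve it for use.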